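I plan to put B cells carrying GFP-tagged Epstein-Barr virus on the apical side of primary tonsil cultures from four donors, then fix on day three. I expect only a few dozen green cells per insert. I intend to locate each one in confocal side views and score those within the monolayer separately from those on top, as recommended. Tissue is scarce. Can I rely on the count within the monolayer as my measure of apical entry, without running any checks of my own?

You can rely on the imaging to show where cells are on day three, but any positives on top will need checks of your own. Such cells do occur in this system, even when cultures block dextran and have correct junctions. They are probably unpolarized and may have been there before exposure. However, a sealed epithelium can also expel infected cells, as airway cultures do with rhinovirus or measles virus. Whether that applies to your virus cannot be assumed either way. Counting everything could inflate entry, while counting only cells within the sheet could miss some.

1. Reserve unexposed inserts and inserts for earlier fixation from each donor. Save the apical washes at every harvest.
2. Stain nuclei, ZO-1 and CD45, and exclude CD45-positive donor B cells.
3. Acquire stacks from the membrane to above the highest cell. Outline the monolayer with GFP hidden.
4. Inspect every green cell in XZ and YZ. Score it as integrated if it shares its neighbors' ZO-1 belt, or overlying if it sits above the belt with monolayer cells beneath.
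5. Report integrated positives as a percentage of all integrated cells, with separate tallies for overlying and ambiguous cells.
6. Compare overlying cell numbers on exposed and unexposed inserts. Similar numbers fit a pre-existing population without excluding rare expulsion.
7. Examine the earlier inserts and the washes. Positives on top from the outset favor an artifact, unless expulsion precedes visible GFP. Positives seen first in the sheet, then above it or in the wash, favor true entry followed by expulsion.

If the positives are integrated and the washes are clear, use your planned figure. If they lie on top or turn up in the wash, report them separately, and treat them as apical entry when the checks point to an origin in the sheet.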